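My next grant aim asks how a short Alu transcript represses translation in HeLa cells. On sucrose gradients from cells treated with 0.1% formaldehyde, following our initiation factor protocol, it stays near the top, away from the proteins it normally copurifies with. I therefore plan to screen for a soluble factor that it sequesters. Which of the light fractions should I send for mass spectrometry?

Hold the screen, because the RNA may have fallen off ribosomes during handling. It has left its partners, and 0.1% formaldehyde can be far too little to retain it.

Try 0, 0.5, 1, 2 and 3% for 10 minutes at room temperature, quench with glycine and lyse with sonication, which fixed polysomes withstand. Calculate the RNA's share at 40S and heavier. Choose the plateau or the highest dose permitting efficient lysis, possibly around 2%, even if peaks broaden. If the RNA shifts, confirm by an unfixed pulldown before redirecting your aim toward ribosomes.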